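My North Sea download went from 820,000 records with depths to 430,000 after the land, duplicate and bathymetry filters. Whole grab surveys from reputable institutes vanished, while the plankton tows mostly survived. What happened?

Most likely your bathymetry filter rejected anything deeper than the gridded seabed. Grabs sit right on the bottom, so a metre of tide or grid error can fail them, while plankton tows usually have water to spare. In shelf data this alone can remove about half the records with depths, though that doesn't hold everywhere, so confirm it with the counts below. Allow a tolerance, starting at 10 m or 10% of water depth, whichever is larger, vary it to see how many return, and flag the failures instead of deleting them. Check signs too, since GEBCO elevations are negative below sea level.

For gross errors, run and report a separate check for records deeper than a contour, such as 500 m, but located on its shallow side. It should reject very few.

The next suspect is the duplicate rule. Replicate grabs share position, date and depth, and if the key omits species, each station collapses to one row. Include taxon, sample or event ID and replicate number. This usually thins a survey, though it can remove one entirely if another provider's copy was retained.

If the missing surveys are estuarine or intertidal, a coarse coastline may have put them on land. Use a finer one and keep points up to about 1 km inland for review.

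To tell these apart, count rows per dataset after each filter, then plot recorded against gridded depth for one vanished survey. Points just beyond the 1:1 line mean the tolerance is too tight, while a constant ratio suggests feet or fathoms. If the grid still disagrees, try the finer EMODnet bathymetry, or exempt documented grab surveys and trust their measured depths.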